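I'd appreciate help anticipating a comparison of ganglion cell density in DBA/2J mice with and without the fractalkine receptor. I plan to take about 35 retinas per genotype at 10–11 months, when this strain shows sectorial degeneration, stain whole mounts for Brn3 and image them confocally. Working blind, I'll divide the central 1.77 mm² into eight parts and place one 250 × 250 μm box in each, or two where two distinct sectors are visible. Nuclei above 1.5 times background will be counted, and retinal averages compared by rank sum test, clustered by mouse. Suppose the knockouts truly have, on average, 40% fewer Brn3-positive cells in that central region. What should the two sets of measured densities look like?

The first thing I'd weigh is whether small boxes could misrepresent such patchy loss. Eight boxes of 0.0625 mm² cover 0.5 mm², about 28% of your region, and they are spread around it, so large degenerate wedges will rarely escape. At a rough healthy density of 3,000–4,000 cells per mm², each box holds around 200 nuclei, making counting noise small. Patchiness might leave an error of roughly 10–20% in a partly affected retina, but DBA/2J eyes at this age range from nearly intact to almost empty. That biological spread is much larger, and across 35 retinas the sampling error shrinks to a few percent, against a 40% effect.

Your two-box rule could add a bias, because a plain average gives split parts double weight and treats unequal sectors equally. This tends to pull mixed retinas towards intermediate values. It affects only some parts of some retinas, though, and would need to be strongly lopsided between genotypes to erase your difference. Averaging within each part first, ideally weighted by sector area, removes most of it.

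Nothing much should saturate either. Nuclei at these densities remain resolvable by confocal imaging, and although the worst eyes will approach zero in both groups, your assumed 40% difference in the mean already includes that floor.

You should therefore see two broad, overlapping distributions, with the knockout mean near 60% of the control mean. As a rough illustration, if controls average 2,000 cells per mm², knockouts should average about 1,200, or 125 versus 75 nuclei per box. Both groups will probably include well-preserved and badly depleted retinas, with more knockouts near the bottom, so the medians need not differ by exactly 40%. With a standard deviation of roughly 1,000 and some correlation between fellow eyes, the gap would be about two and a half to three standard errors, which your clustered test will probably detect.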